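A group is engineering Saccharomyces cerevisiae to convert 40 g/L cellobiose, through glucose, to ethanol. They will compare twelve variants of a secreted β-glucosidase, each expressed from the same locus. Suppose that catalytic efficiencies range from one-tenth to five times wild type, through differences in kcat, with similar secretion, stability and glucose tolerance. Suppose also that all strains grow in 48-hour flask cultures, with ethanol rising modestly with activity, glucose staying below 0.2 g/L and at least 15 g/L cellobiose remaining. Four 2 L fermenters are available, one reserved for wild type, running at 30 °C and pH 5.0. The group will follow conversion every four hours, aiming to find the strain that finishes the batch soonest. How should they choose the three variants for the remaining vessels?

The natural choice is the three most active variants, so let's see whether anything would make a slower enzyme finish sooner. Fast hydrolysis could release glucose faster than the yeast consumes it, inhibiting the enzyme and making uptake the bottleneck. But glucose stays below 0.2 g/L even with the best variant, while at least 15 g/L cellobiose remains. The cells are consuming glucose about as fast as it appears, which tells us that supply is still limiting.

Could the faster strains differ from wild type in some other costly way? They share a locus and have similar secretion, stability and glucose tolerance, so the extra activity comes with no evident extra protein burden. A secreted enzyme does feed neighbouring cells, but each strain has its own vessel, so no slower competitor can exploit it. And because the differences lie in kcat, the advantage should persist as cellobiose runs down.

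We should also ask whether the flask ranking will transfer. The fermenters have controlled pH and different mixing and aeration, which may change absolute rates, but wild type gets the same conditions, and nothing given suggests a reversal among variants. Enzyme will accumulate late in the batch, and hydrolysis might then catch up with uptake. That would mainly make the best strains finish closer together. The modest ethanol gain across a fiftyfold activity range likewise suggests diminishing returns, but the trend is still upward. Spending a vessel on a weak or middling variant would mean searching for an intermediate optimum that our data give no sign of.

We should run the three variants with the highest catalytic efficiency against wild type. We can be fairly confident that this set contains the fastest variant, though less sure that four-hour sampling will separate the leaders.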